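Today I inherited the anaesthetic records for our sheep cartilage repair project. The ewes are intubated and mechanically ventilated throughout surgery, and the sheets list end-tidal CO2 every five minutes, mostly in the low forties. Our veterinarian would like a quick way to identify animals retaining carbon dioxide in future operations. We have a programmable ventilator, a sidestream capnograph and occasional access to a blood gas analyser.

Those numbers do not reassure me yet. Ordinary breaths tend to underread arterial PCO2, and in humans the difference grows as CO2 rises, so a standard offset could hide the cases I want.

What matters most is giving lung gas time to mix and then leave. In adult patients, even with non-severe acute respiratory distress syndrome, a 10-second inspiratory hold and a 4-second expiration yield a value about 1–2 mm Hg above arterial, with a standard deviation of roughly 3. Applying a dead-space correction afterwards would therefore inflate my estimate.

My draft procedure starts with the veterinarian confirming stable circulation, no spontaneous effort and tolerance of a pause. I record the usual value, keep oxygen as it is, and switch to 10 breaths per minute at 1:2. After holding inspiration for 10 seconds, I take the final plateau value of the first exhalation, inspect the flow trace and switch back.

I am borrowing from sparse human evidence. Before choosing a threshold for ewes, I need pre-hold arterial samples to assess bias and scatter separately, accounting for repeated measurements.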